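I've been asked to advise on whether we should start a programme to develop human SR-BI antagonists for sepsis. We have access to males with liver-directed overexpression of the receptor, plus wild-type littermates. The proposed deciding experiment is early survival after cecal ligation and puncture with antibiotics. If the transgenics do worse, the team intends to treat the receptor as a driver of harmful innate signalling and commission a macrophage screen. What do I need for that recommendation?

The screen depends on the extra deaths being immune in origin, and two survival curves can't tell me that. These mice enter surgery with their adrenal lipid nearly gone. During sepsis their corticosterone goes up, but ends more than a third below normal. Low adrenal expression is no reassurance, since the liver is probably taking the HDL cholesterol that the glands need. We could end up screening macrophages to fix a hormone shortage.

My first choice of design is therefore to cross genotype with treatment, so that transgenics and littermates each have steroid and vehicle groups.

I'll use a glucocorticoid together with a mineralocorticoid. The opening dose is 1.6 mg/kg 6α-methylprednisolone with 40 µg/kg fludrocortisone acetate, delivered subcutaneously as soon as surgery ends. The vehicle is saline with 3% dimethyl sulfoxide, at 20 mL/kg. Half doses follow once a day for four days. How wild-type mice respond to this isn't established, so a small pilot comes before the full cohort.

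I also want serum corticosterone at 24 hours from vehicle-treated males of both genotypes, collected at the same hour. A clear transgenic shortfall would warn me that the adrenals may be involved.

The analysis must ask whether each genotype does better on steroids than on vehicle. Simply watching the gap disappear would mislead us if treatment were killing littermates. I expect a marked benefit in the transgenics, with about half still dying. Those remaining deaths won't validate an immune target, because this model kills many wild-type mice too. Nor would rescue rule the target out, since steroids also quiet inflammation that the transgene might drive.

I'll recommend funding the four-group pilot and the hormone assay now, and I won't approve the antagonist programme on an untreated survival gap alone.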